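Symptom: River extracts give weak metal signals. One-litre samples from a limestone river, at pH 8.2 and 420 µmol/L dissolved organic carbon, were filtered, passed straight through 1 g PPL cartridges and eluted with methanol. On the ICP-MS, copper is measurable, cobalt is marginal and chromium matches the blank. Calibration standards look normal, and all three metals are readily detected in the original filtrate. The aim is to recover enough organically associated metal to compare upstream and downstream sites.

Acidify the filtered water to pH 2 before it reaches the cartridge. Loading it as collected seems gentler, but most of its ligands are then charged and leave in the effluent, still holding their metals. Acid protonates them and improves carbon retention about fourfold, which more than repays the metal lost through dissociation. Copper yield should roughly double even though copper per carbon halves. Cobalt should roughly quadruple, and chromium should climb tens of times.

Repeat the extraction as follows.

1. Filter new samples, setting portions aside for dissolved organic carbon and total dissolved metals.
2. Add trace-metal-grade HCl until the measured pH is 2.
3. Prepare each cartridge with methanol followed by 0.01 M HCl.
4. Apply the sample slowly, up to about 1 mmol carbon per gram. Your litre contains 0.42 mmol, so 1 g is ample.
5. Wash with two cartridge volumes of 0.01 M HCl, then dry with nitrogen.
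6. Elute with at least 5 mL methanol per gram, and determine the volume by weighing.
7. Take an aliquot to complete dryness, redissolve it in 1 M nitric acid with a rhodium internal standard, and sonicate for 10–15 minutes before ICP-MS.

The size of the gain is not widely tested. Confirm it with replicates of one water at each pH, comparing blank-corrected yields and metal/carbon ratios. Watch the chromium blank, which can account for much of the signal.

Divide extracted metal by total dissolved metal loaded to obtain recovery. If your totals involve chelating resin, UV-digest first, or cobalt may read three to five times too low. Recovering only a third of the carbon and a tenth or less of the copper and cobalt need not indicate a fault.

Label results as PPL-extractable at pH 2. Acid may shift metals between ligands or promote chromium(VI) reduction, so run inorganic spikes if that matters. At sites with salinity around 17 or higher, expect no improvement for copper or nickel.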